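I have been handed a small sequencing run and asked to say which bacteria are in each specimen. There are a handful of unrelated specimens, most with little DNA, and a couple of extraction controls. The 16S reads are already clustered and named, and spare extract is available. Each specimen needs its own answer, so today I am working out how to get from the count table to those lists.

My first instinct is to strike out whatever the controls contain. But a contaminant averaging one molecule or less per PCR gets pipetted into some wells and not others. Two controls will miss many such taxa, and plausibility won't rescue me, since many are ordinary skin or mouth bacteria.

An abundant contaminant could give me a scale, though. I need to see the same one dominating controls that were split ahead of PCR, which not every kit delivers.

If I do, I'll clear out clusters with fewer than 50 reads and note the five biggest contaminants per control. Whichever ranks highest within a specimen sets that specimen's level, C. I'll keep taxa above C, even those faintly present in controls. From 0.2 × C to C, I'll say "likely", and only for taxa no control shows. Everything lower stays off. That factor is a starting value, which I should test on a diluted, staggered mock community.

For sparse specimens with no such scale, I'll need replicate PCRs, believing only what repeats and isn't explained by the controls.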